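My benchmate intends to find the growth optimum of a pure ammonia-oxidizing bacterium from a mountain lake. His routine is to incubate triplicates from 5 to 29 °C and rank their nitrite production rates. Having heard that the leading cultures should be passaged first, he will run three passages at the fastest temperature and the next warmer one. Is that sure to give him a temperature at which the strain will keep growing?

No. Three passages is a reasonable starting point, but it is not a proven threshold for lasting stability. His revised plan is still much better evidence than one ranking.

The concern comes from a cold-adapted soil archaeon in pure liquid culture. Such an organism can produce nitrite fastest at a temperature where it subsequently weakens with each transfer, even after the second passage. A single batch can then exaggerate both its optimum and its upper limit. Whether lake bacteria share this behaviour is unsettled, so he should regard his first winner as provisional.

He should keep each line at its own temperature and transfer it by nitrite concentration. With 1 mM ammonium, a well-mixed 20% inoculum at 600–700 μM is a suitable start. Consistency matters because late transfers or uneven clumps might make a sustainable temperature look bad.

He should then compare the semi-log nitrite slopes across passages, replacing any steadily declining temperature with a cooler candidate. His report should name the fastest temperature with stable rates and state how many passages it held for.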